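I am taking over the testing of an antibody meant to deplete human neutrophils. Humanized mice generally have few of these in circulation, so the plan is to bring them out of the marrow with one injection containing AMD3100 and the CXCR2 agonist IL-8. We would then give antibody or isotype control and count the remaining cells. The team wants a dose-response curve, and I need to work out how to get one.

First I must split that injection. Simultaneous AMD3100 and CXCL1, an IL-8 relative, rapidly kills marrow-transplanted C57BL/6 mice, even wild-type controls, whereas staggering leaves them apparently well. Findings are mixed among labs, and IL-8 in humanized mice may act differently. I'll try AMD3100 at 5 mg/kg intraperitoneally, then intravenous IL-8 after 20 minutes, choosing its dose separately from CXCL1's 40 µg/kg. A few continuously watched mice go first, with humane endpoints and vehicle and single-agent controls. Antibody testing starts once the sequence proves tolerable and outperforms each agent.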